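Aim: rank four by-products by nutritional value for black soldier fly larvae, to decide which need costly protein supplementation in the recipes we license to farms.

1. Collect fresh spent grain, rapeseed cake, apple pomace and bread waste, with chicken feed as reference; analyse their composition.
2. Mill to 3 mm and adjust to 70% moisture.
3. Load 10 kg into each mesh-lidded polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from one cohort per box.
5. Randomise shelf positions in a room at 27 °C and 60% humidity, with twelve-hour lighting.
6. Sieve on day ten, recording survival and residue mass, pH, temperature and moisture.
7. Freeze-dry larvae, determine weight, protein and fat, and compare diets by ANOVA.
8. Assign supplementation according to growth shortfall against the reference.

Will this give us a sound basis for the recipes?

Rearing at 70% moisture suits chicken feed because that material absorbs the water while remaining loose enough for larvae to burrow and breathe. A moist bed also suits microbes, so will the larvae really be living at 27 °C? Ten kilograms of unsterilised feed with 10,000 larvae generates heat and sheds it slowly. Each by-product ferments differently, so one may overheat early while another warms late, yet both could read alike on day ten. Shelf randomisation cannot remove that difference. Step 8 could then prescribe protein for heat stress, and farms with different bed depths would not necessarily share the problem.

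I would make two changes. First, put a probe in the core of all 25 boxes at loading and log hourly until harvest. Plot the curves by diet, comparing the height, timing and duration of peaks. Second, if they diverge, repeat those diets and the reference with and without cooling, five boxes each, holding ration, moisture and density constant. Confirm that the cooled curves match. A shrinking weight gap implicates heat, so consider supplementation only for shortfalls that persist at matched temperatures.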